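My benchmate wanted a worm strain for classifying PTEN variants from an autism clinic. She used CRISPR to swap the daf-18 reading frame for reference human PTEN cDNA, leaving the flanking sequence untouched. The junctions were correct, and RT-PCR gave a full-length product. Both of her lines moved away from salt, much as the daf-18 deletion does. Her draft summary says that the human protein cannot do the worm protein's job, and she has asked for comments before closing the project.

The project should stay open, because human PTEN can support this behavior from one copy. Placed between the daf-18 promoter and daf-18 3′ UTR, it can nevertheless be transcribed and look null. Her second line shares the design, so it shares the weakness.

She should rebuild in this order: daf-18 promoter, GFP::T2A, in-frame PTEN with its stop codon, unc-54 3′ UTR, and a loxP-flanked cassette carrying neomycin resistance and pharyngeal GFP. The cassette stays in. I would copy all of this, since the UTR's contribution has not been separated from the other changes, and too little protein is only a plausible explanation.

She can cut just after the start codon and use roughly 500 bp arms flanking the worm reading frame. The same guide and arms, with PTEN omitted, give a matched null. She should then test wild type, null and the new line on the same day. Partial rescue is enough if the gap from the null comfortably exceeds plate variation. Only then should she make the clinic's variants, including G129E as an inactive control.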